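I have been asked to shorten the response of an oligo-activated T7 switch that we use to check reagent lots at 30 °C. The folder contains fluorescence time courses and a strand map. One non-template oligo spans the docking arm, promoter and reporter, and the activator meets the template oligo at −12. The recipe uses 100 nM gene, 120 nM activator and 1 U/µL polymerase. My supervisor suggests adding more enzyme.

Would new oligos help? They would if the −12 nick lay in the non-template strand, since that roughly doubles the wait. But our non-template strand is one piece. The break is on the template side, which already runs close to an intact promoter, so I will keep the design.

The activator is in excess, leaving enzyme as the sensible thing to vary. I will run 1, 2 and 4 U/µL from one batch, each with an activator-free control, and choose the lowest level that gives an acceptable half-response time.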